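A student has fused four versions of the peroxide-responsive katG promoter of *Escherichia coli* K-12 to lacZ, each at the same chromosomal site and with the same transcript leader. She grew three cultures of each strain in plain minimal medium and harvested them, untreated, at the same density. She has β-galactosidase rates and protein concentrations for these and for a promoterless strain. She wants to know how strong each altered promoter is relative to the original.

Start from what produces the signal. During steady growth, specific activity is A = B + kT, where B is background, T is the transcription rate and k is the active enzyme obtained per unit of transcription. For a variant and the original, it follows that:

(A variant − B)/(A original − B) = (k variant/k original) × (T variant/T original).

The activity ratio therefore equals the transcription ratio whenever k is shared.

That condition can fail when cultures receive oxidants, which may inactivate β-galactosidase or impair translation. Each agent then has its own k, and the comparison needs mRNA measurements.

These cultures were harvested untreated. Although the promoter can respond to peroxide, none was added, and every strain makes the same enzyme from the same message under the same conditions. Thus k cancels, and the ordinary calculation is right.

Divide each rate by the amount of protein assayed, subtract the promoterless specific activity, and divide by the corresponding value for the original promoter. Report those ratios with the scatter among the independent cultures.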